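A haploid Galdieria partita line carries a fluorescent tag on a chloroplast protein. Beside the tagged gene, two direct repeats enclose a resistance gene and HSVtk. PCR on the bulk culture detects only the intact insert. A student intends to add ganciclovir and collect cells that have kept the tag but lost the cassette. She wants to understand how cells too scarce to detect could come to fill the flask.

Recombination between the repeats leaves a small fraction f of cells without the cassette. Let their net growth rate under treatment be r, and that of cassette carriers be m. Starting from N cells, and ignoring further excision, the populations are

R(t) = Nf exp(rt) and M(t) = N(1 − f) exp(mt).

Dividing gives

R/M = [f/(1 − f)] exp[(r − m)t].

Recombinants therefore reach half the population at t = ln[(1 − f)/f]/(r − m). Rarity enters only logarithmically, so the gap between the growth rates matters most.

That gap is small when CAT–HSVtk Cyanidiococcus receives ganciclovir, which is why that alga calls for 5-fluoro-2′-deoxyuridine. This student has Galdieria partita, where ganciclovir kills carriers. Thus m is negative, the gap is wide, and her plan is sound.

She should withdraw the antibiotic, add ganciclovir at a dose that wild type tolerates, and clone the outgrowth. Because HSVtk mutants would also be enriched, she should verify excision with flanking and internal PCR and confirm renewed antibiotic sensitivity.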